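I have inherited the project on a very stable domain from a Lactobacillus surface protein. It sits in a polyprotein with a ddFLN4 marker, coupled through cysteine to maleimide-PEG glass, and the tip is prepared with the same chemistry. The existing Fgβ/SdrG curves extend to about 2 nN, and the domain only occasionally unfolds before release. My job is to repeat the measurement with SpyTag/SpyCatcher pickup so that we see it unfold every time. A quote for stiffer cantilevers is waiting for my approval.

Before I approve anything, I need to ask what breaks once the handle cannot let go. The maleimide-thiol anchors are the candidates. They seem proven to 2 nN, but those curves probably came from tip anchors that had been stretched many times. Stretching promotes hydrolysis of the succinimide ring, and the opened adduct is stronger. With covalent pickup, each tether goes to failure on its first pull, mostly with closed rings. I should therefore expect a lower ceiling, and the cantilever order can wait.

First, I will write out every link from glass to tip and mark whether each adduct has been hydrolyzed or loaded before. In the proposed design, neither end has, and fixing only one would leave the other as the limit.

Next comes a pilot with our present levers and deflection range, because I have no general figure for the loss. I will keep only single tethers showing the ddFLN4 fingerprint. For each, the loading rate is retraction speed multiplied by the slope of force against piezo displacement just before rupture. I will compare old and new data at matched rates, using medians and upper percentiles, since the bigger dataset has more chances to produce an extreme value.

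If reach matters most, I will stay with SdrG. If we need covalent pickup, I can try maleimide-free anchors at both ends, a mildly alkaline incubation after conjugation, or pre-stretching below rupture. All need validating, and alkali could damage the protein.

The ring explanation is itself an inference, so I will run the same construct on untreated and pre-hydrolyzed anchors. A rise in force would implicate closed rings. No rise would suggest incomplete hydrolysis or a different weak link.

Finally, if the domain stays folded, I will claim stability only up to the forces those tethers really delivered.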